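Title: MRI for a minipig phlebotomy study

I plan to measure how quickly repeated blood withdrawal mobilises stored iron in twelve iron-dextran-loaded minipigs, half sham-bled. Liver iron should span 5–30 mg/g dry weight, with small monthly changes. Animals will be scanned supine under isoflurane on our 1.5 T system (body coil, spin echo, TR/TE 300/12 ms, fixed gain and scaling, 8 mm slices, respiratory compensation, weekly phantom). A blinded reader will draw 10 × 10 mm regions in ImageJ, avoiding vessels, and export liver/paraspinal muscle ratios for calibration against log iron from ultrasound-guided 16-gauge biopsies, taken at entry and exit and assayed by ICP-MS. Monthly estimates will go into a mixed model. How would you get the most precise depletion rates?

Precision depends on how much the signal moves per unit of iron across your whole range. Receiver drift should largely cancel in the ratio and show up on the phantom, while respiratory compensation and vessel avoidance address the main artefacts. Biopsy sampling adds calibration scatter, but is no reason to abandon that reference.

Scatter between scans matters just as much, so how much drift is there for the ratio to cancel, and at what cost? With one scanner, a body coil and fixed gain and scaling, there is probably very little. The cost is paid at every scan, because independent errors in muscle add to those in liver. At TR 300 ms, muscle's long T1 leaves it dim and relatively noisy. Dividing by it could well blur your small monthly changes and widen the uncertainty on each depletion slope.

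Keep the sequence, but save both region means and regress log biopsy iron on plain liver signal. Fit the ratio in the same way as a check, comparing prediction errors over 5–30 mg/g with whole animals held out. Feed the liver-only estimates into your mixed model unless the ratio does better, and continue the weekly phantom, since a raw-signal calibration holds only while the scanner stays stable.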